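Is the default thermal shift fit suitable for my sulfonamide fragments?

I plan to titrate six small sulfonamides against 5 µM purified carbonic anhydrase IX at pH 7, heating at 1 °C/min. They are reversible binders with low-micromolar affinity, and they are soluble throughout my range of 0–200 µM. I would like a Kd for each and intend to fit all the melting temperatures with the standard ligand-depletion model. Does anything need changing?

No, the default fit is the right one for these compounds.

There is a case involving this enzyme and ligand class where it misleads. Some reversible picomolar sulfonamides raise Tm up to a 1:1 ratio and no further, and the model converts the absent rise into weaker affinity. That calls for anchoring the fit at 1:1 and checking it at a pH that weakens binding.

Your fragments are micromolar, however. Their Kd values are comparable to your protein concentration, so a substantial share of the enzyme is still empty at one equivalent. Additional ligand goes on stabilizing it, and the upper concentrations carry much of the information about affinity. Dropping them would leave you relying on one small shift.

Here is how I would run it.

1. Prepare 1.5-fold or 2-fold dilutions from 200 µM, with replicates and ligand-free wells. Match the solvent in every well, since solvent can move Tm by itself.

2. Include some wells with fragment but no protein, to catch background fluorescence.

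3. Heat at your planned rate, and extract Tm in the same way from every trace.

4. Plot Tm against total ligand concentration. On a logarithmic axis, expect little change at the bottom and a steady climb towards the top.

5. Give the model your actual protein concentration, the ligand-free Tm, and the enzyme's unfolding enthalpy and heat capacity change for these conditions. Keep the depletion term, because the protein takes up an appreciable part of the ligand at the lower concentrations.

6. Fit the complete series, and look over the residuals and replicate agreement as you would for any binding curve.

You have no need for a second titration in acidic buffer. Use all the concentrations, and report each observed Kd with its uncertainty, the pH and the reference temperature.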